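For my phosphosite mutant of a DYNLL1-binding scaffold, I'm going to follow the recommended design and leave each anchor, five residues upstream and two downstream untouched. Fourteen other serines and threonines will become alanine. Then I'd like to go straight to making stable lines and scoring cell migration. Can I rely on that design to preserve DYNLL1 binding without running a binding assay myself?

No, I need the assay. Sparing those stretches is the right first attempt, but their boundaries are estimates. In 53BP1, alanine five residues ahead of an anchor modestly reduces DYNLL1 binding, probably by weakening the site itself. That tells me anchors alone are too little to protect. It doesn't tell me exactly where my scaffold's contacts end.

I'll compare the new construct with its parent and an anchor-disabled version, normalizing recovered DYNLL1 to scaffold and keeping the signal unsaturated so I can see a partial loss. Normal migration would be no substitute, since a redundant route could conceal poor binding.

If binding drops, I'll test the nearest substitutions alone and combined, with and without phosphatase, and verify complete phosphate removal. A persisting gap from the treated parent means the residue matters. If only the parent falls, reaching the mutant's level, phosphate probably matters.

Once binding matches the parent, I'll make the stable lines and limit my conclusions to the fourteen sites I changed.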